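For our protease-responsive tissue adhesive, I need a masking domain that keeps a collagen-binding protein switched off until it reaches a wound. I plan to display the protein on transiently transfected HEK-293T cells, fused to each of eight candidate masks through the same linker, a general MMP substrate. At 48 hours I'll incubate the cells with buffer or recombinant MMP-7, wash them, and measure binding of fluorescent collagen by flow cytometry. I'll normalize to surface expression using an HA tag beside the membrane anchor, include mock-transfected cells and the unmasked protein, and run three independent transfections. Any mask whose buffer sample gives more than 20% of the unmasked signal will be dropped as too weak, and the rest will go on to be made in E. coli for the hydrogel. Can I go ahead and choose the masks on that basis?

Your buffer sample is meant to represent intact, masked protein, but by the time you add buffer, the cells will have been making and displaying it for up to two days. Throughout that time, a linker chosen to be cut by many MMPs will have been exposed to the cells' own surface and secreted proteases, plus any activity in the serum. Some masks may already be gone.

Consider what your controls would tell you. Mock-transfected cells account for background collagen binding, the unmasked protein sets the maximum, and HA normalization deals with differences in expression. But the HA tag sits beside the anchor, so it stays on the cell whether or not the mask has been cut off. An excellent mask lost from a quarter of the molecules could give about the same signal as an intact mask that leaks by 25%, and you would drop both. Three transfections would simply reproduce that error.

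The MMP-7 sample doesn't separate these cases, because either would rise toward the unmasked signal after treatment. Nor does the shared linker guarantee a fair ranking. Each mask may expose it differently, and even uniform cleavage could push good candidates over a fixed 20% cutoff. You might even favor masks that bury the linker and would respond poorly in a wound.

This matters because your final protein comes from E. coli and will never go through that mammalian culture period. You could discard a useful mask for a weakness that belongs to the screen. I can't say how much cleavage will occur, but I am fairly sure the present design cannot distinguish it from poor masking.

So don't choose on that basis yet. Make a matched version of each of the eight constructs with a noncleavable linker of similar length and flexibility, and run them alongside the originals. Apply your 20% cutoff to the noncleavable versions, then take forward the passing masks whose cleavable versions bind collagen well after MMP-7.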